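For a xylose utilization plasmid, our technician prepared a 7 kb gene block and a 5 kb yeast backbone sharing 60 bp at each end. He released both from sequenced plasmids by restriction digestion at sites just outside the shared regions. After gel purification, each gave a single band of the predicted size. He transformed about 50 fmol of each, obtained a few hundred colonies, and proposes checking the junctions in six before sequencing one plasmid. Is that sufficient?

His plan is sound. A correctly sized band can mislead when a long fragment is made by PCR, since the product may lack complete primer-added overlaps. That calls for re-amplification with short terminal primers and a different polymerase if it fails. These pieces were cut from sequenced plasmids, with the overlaps already inside the cut sites, so no PCR step could have left them unfinished. The gel and concentration measurements are adequate preparation. He should go ahead with junction PCR, which will also exclude reclosed backbone, and sequence a positive clone.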